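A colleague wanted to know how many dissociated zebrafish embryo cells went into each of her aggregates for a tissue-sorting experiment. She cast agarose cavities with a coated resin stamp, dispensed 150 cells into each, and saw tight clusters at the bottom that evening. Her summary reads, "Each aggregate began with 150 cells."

That figure is an upper limit until she inspects the walls. Lifting out a stamp, even a coated one, can leave rough agarose that traps cells despite being non-adhesive. Perhaps a tenth to a half stay behind, mostly for days, while the others cluster normally. That range is uncertain, so she needs her own measurement. She should count about ten test dispenses, image several cavities per casting from rim to floor at a fixed starting time, and subtract cells outside the cluster from cells delivered. Her summary should give the delivered and collected numbers separately.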